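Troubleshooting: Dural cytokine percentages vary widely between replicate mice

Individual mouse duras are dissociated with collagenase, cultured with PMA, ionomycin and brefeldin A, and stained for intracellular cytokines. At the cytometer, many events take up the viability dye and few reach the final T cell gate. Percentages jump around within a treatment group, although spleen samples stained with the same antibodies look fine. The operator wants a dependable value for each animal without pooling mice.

Preparing a suspension and then stimulating it is standard for most tissues, but in dura this order is reported to cost substantial viability. Digestion may leave cells less able to tolerate hours of stimulation, although that explanation is untested. Few survivors give unstable percentages: the counting standard error is √(p(1−p)/n) for a positive fraction p among n cells, or four percentage points for a 20% result from 100 cells. Uneven death among subsets could add bias.

**The remedy is to stimulate the whole dura and dissociate it afterwards.**

1. Remove the membrane from the skullcap in one piece under ice-cold PBS.
2. Immerse it in RPMI supplemented with 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A as the supplier directs. Allow 4 hours at 37°C in 5% CO₂.
3. Move it into 1 mL RPMI with 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I. Allow 30 minutes at 37°C.
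4. Break it up by vortexing and firm pipetting, strain through 70 µm mesh and give it two cold PBS washes.
5. Transfer to a V-bottom plate for viability and surface staining, followed by fixation, permeabilization and cytokine staining.

Consider including brefeldin A during digestion, because its block is reversible, and spinning down the stimulation medium to recover cells that have left the tissue. Neither precaution has been tested.

Confirm the remedy locally, since support comes from a single laboratory and has no numbers attached. Run a few matched duras each way with identical reagents. Record viability, absolute live CD4+ T cell counts and cytokine signal above an intact dura given brefeldin A alone. Counts are essential because disintegrated cells never register with the dye.

Leave spleen and colon on the suspension protocol, and allow for that difference when comparing organs.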